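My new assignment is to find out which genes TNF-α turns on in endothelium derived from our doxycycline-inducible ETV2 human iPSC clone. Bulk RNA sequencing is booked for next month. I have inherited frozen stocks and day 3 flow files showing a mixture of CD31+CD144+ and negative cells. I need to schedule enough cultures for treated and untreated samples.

Most people would first induce in a differentiation medium such as LaSR, but that can leave two-thirds of cells unconverted, muddying my expression profiles. Expected purity is roughly 80% in mTeSR and above 90% in plain DMEM/F12, where adding insulin lowers it.

I will seed 100,000–300,000 cells/cm², then give the nearly confluent sheet three days in unsupplemented DMEM/F12 with 1 µg/mL doxycycline. I will tolerate the losses and expand afterward for RNA. Since experience differs between labs, I will compare media by flow before committing any sequencing samples.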